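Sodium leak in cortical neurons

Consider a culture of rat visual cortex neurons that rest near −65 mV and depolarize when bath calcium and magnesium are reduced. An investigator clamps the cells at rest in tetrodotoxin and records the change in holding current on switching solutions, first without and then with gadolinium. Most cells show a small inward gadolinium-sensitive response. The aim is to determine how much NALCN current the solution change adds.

A blocker subtraction reports the sum of everything blocked. Here that sum may include a voltage-dependent outward current, also recruited by low divalents, which can conceal half or more of the NALCN response. NALCN is therefore better estimated near −100 mV, where interference appears smallest.

Brief steps spanning −100 to −50 mV are recorded in all four solutions without leak subtraction. At each voltage, the low-divalent response in gadolinium is subtracted from the response without it, giving D(V). With reversal at 0 mV, the resting estimate is:

ΔI(−65) = 0.65 × D(−100).

The anchor is acceptable only if D(V)/V approaches a constant at the most negative steps. No line should be fitted through contaminated voltages. Because the outward current is unidentified and its generality uncertain, each preparation should be examined for reversal well negative to 0 mV.

The scaled figure, reported alongside the net resting current, is approximate and sets no upper limit. It presumes ohmic conduction, yet heterologously expressed NALCN can conduct less when hyperpolarized, which would make it too small. Block of other channels could make it too large.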